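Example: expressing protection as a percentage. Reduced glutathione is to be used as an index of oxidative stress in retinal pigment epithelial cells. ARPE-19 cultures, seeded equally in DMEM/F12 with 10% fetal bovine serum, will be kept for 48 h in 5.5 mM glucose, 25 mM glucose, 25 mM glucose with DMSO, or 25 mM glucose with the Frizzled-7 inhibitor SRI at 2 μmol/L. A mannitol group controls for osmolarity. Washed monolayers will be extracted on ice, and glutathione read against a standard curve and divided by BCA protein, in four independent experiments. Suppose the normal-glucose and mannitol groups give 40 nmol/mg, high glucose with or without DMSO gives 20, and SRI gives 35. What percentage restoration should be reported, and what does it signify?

Picture what our cells experience. They spend two days in high glucose, making and consuming glutathione, and some also have their Wnt signalling inhibited. Could SRI slow their growth or kill some, leaving a misleading result? We wash away detached cells and divide by the remaining protein, so having fewer cells does not itself raise the value. To move from 20 to 35 nmol/mg, we would need protein per cell to fall by over 40% with glutathione unchanged, or a substantial selective loss of depleted cells. Either would take a marked effect, which should show in the monolayers and the BCA totals we already collect. Nothing given suggests that, and leaky, injured cells tend to lose glutathione.

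Then our cells are washed and extracted. Reduced glutathione can oxidise during a wait, but prompt extraction on ice limits this, and all groups receive the same handling. A shared proportional loss would cancel from our percentage.

Now we can use the controls. Mannitol matches normal glucose, so osmolarity does not explain the fall, and DMSO matches high glucose, so solvent does not explain the recovery. High glucose removes 40 minus 20, or 20 nmol/mg, and SRI recovers 35 minus 20, or 15.

We report 75% restoration of the glucose-induced glutathione deficit, with the treated level reaching 87.5% of normal. Because SRI is present throughout, this means that it prevented three quarters of the fall in glutathione per milligram of protein. That supports partial protection against oxidative stress by this index, without measuring cell survival or proving Frizzled-7 dependence.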